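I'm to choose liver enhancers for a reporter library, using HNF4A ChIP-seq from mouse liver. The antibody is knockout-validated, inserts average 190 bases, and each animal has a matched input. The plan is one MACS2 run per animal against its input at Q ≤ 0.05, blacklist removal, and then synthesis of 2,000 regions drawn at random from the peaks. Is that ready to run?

Antibody specificity is what everyone will ask about, but the knockout validation covers that. I'm less easy about letting one sample say how much background another contains. Wherever a reference reads too low, the bar for detection drops with it, and ordinary fluctuations can pass as signal.

My reference is the input. Given one, MACS2 takes local background from it, instead of from the surrounding 10 kb of the ChIP. That is probably why an input can multiply the calls, even around eightfold. Since I'm drawing at random, I could spend most of the library on unbound DNA, then conclude that HNF4A sites seldom act as enhancers.

So the input isn't automatically a safeguard, though the evidence is too thin to drop it untested. I'll call with and without `-c`, both times using `--nomodel --extsize 190 -q 0.05` and removing blacklisted regions. Then I'll examine the input-only peaks apart from the shared ones, comparing summits with flanking ChIP coverage, and motif frequency with matched random regions. If they're convincing, the input stays. If they're mostly flat and motif-poor, I'll draw from the no-control list, minus sites with an obvious input pileup, once I've confirmed that known targets remain.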